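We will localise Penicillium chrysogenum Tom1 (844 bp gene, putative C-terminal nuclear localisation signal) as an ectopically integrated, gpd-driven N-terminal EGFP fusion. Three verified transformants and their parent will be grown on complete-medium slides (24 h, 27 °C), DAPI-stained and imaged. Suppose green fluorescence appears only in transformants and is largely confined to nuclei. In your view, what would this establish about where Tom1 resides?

An EGFP fusion reports where the attached protein carries it. EGFP itself is about 27 kDa, has no nuclear localisation signal and is small enough to diffuse through nuclear pores in both directions. In fungal hyphae, the free protein therefore fills the cytoplasm as well as the nuclei. A gene of 844 bp encodes at most about 30 kDa, giving a fusion of roughly 55 to 60 kDa, and placing the tag at the N terminus leaves the putative C-terminal signal exposed.

Could the tag alone account for the nuclear signal? It can enter nuclei, and sometimes looks slightly brighter there, but it has no means of emptying the cytoplasm. Free or cleaved EGFP would give a glow throughout the hyphae, quite unlike fluorescence largely confined to DAPI-stained nuclei. That degree of concentration requires import or retention supplied by Tom1.

The dark parent excludes autofluorescence, and agreement among three transformants makes an integration-site effect implausible. The gpd promoter may raise expression above the native level, but excess protein would tend to saturate import and spill into the cytoplasm.

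The result would establish that Tom1 is a predominantly nuclear protein when expressed in hyphae under these growth conditions. This fits the predicted localisation signal and a function in the nucleus, although assigning the targeting to that particular sequence would require mutating it.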